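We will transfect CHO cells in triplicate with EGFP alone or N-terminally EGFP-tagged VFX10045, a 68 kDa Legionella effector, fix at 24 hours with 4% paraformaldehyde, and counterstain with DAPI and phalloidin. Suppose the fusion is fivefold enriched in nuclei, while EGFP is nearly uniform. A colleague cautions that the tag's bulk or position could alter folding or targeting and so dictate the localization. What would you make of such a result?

The colleague's concern can be weighed by asking how the tag could produce this particular pattern. EGFP adds about 27 kDa, making a fusion of roughly 95 kDa, well above the approximately 40–60 kDa range where passive passage through nuclear pores becomes slow. Added bulk should therefore hinder nuclear entry. EGFP has no strong nuclear targeting signal, and the nearly uniform control shows that it does not accumulate there appreciably in these cells. Misfolding usually gives cytoplasmic aggregates or degradation, and would be an unlikely source of consistent fivefold nuclear enrichment.

Position is the more credible version of the objection. An N-terminal tag could mask a membrane or organelle targeting sequence, allowing a weaker nuclear signal to dominate. That requires both an obstructed signal and a separate capacity for nuclear accumulation, and nothing given points to the former. Even then, the nuclear targeting would come from the effector. An N-terminal tag is also a reasonable choice for Legionella effectors, many of which carry localization domains or lipidation motifs near the C terminus.

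Cleavage is another possibility, but free EGFP would resemble the control and reduce the enrichment. A smaller fragment could accumulate in nuclei only if it retained an effector sequence that drove import or retention.

The result is thus good evidence that VFX10045 has its own nuclear targeting or retention activity in CHO cells, most likely through an import signal or binding to a host protein that enters the nucleus. The tag is unlikely to dictate it. A C-terminal fusion or small epitope tag, together with an anti-GFP blot showing a band near 95 kDa, would be sensible confirmation, and nuclear enrichment would be expected to persist. The conclusion applies to ectopically expressed protein, since localization of the much smaller amounts delivered during infection is a separate question.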